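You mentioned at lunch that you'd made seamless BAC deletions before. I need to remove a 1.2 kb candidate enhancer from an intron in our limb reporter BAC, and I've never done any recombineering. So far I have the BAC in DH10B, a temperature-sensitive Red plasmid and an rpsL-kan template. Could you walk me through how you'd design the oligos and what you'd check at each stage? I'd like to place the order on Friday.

Order two cassette primers, each with 50 bases flanking the enhancer followed by about 20 priming on rpsL-kan, with the reverse arm reverse-complemented. Cassette orientation may affect BAC stability at some loci, so order a second pair with the priming ends swapped and try both. Add a 100-base oligo joining those flanks, its complement, and checking primers 200 bp outside them. Avoid repeats and splice signals.

First confirm that your cells are streptomycin resistant and the BAC isn't already kanamycin resistant. Introduce Red and keep everything at 30°C. Induce, electroporate DpnI-treated, gel-purified cassette, and select on chloramphenicol plus 15 µg/ml kanamycin. Check both junctions and, crucially, streptomycin sensitivity. Continue with either orientation that digests correctly after regrowth.

Induce again, electroporate the annealed oligos, and select on chloramphenicol plus streptomycin. Screen about 24 kanamycin-sensitive colonies for a band 1.2 kb shorter than the parent's. Sequence it, compare digests to exclude larger deletions, and cure the Red plasmid at 37°C.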